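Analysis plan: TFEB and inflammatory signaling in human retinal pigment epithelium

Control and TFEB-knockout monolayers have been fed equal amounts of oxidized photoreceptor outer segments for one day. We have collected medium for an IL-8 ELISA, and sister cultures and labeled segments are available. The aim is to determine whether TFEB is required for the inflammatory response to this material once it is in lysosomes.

Most analysts would begin by comparing IL-8 at equal doses, but knockouts that ingest less would then appear protected. Fed fibroblasts lacking TFEB and TFE3 can show reduced uptake, although reports conflict, so we will check these monolayers first.

We will quantify internalized label per milligram of protein across doses and early times, excluding surface signal and subtracting vehicle background. Each line will then receive doses yielding equal loads for the same duration. Only an IL-8 difference persisting at matched load will support a downstream role. Nonoverlapping loads will leave the question undecided.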